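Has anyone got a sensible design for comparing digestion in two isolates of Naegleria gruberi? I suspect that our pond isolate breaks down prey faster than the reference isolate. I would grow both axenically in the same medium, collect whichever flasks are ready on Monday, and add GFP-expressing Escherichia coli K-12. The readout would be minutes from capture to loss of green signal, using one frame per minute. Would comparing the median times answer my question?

It would only do so if the cultures are comparable and the reference is slow enough to beat. Count the flasks and harvest both isolates at the same density.

The reason comes from another amoeba. Dictyostelium discoideum DH1-10, grown in HL5 to 2–5 × 10⁶ cells/mL, takes roughly 15 minutes to darken half of its ingested GFP-labeled Klebsiella pneumoniae KpGe, while sparse cultures are expected to need just a few. Neither those times nor a density effect can be taken for granted in Naegleria. If something similar applies, though, the emptier flask could win regardless of isolate, and two sparse flasks could both be too quick to separate.

So start with the reference alone. Image a light and a heavy culture from its normal growth range on one day, loading equal cell numbers and the same prey suspension. Time about 30 bacteria in each, count captures per amoeba, and repeat once.

Use light cultures if they are slow already, or heavy ones if only they are slow and feeding holds up. Failing both, try light cultures with more frequent frames and more captures.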